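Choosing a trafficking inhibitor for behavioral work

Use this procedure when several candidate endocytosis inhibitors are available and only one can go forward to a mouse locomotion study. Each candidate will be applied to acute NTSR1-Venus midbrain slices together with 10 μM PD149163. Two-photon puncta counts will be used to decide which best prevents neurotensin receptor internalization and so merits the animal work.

Most people would rank candidates by the puncta left at the end. However, midbrain slices carry puncta before stimulation, so even a complete inhibitor can look weak in a slice that started high.

1. Settle recovery first. Try holding slices in the antagonist SR48692 (1 μM) until imaging, which still allows a clear agonist response but is not a proven improvement. Compare it blind with ordinary recovery in slices from the same animals, counting before and after agonist.
2. Adopt pretreatment only if it repeatedly boosts the response, or trims the baseline without making the response later or smaller. Use one recovery method throughout so that candidates are comparable.
3. Collect a drug-free stack from every slice, because the ranking depends on separating new puncta from existing ones.
4. Apply agonist with candidate or vehicle, and image every quarter hour for an hour. Include untreated and antagonist-only slices to track drift.
5. Subtract each slice's starting count from its final count to obtain its response.
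6. Advance the candidate that most consistently reduces this increase relative to agonist with vehicle.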